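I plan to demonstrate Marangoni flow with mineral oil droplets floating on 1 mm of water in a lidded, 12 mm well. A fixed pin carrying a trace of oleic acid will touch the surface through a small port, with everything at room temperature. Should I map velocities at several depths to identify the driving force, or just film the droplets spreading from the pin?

Best answer: Most people would worry about draughts, but your lid deals with those.

A subtler issue is that introducing an agent can itself produce the response attributed to it. Fly geneticists see this when a silencing RNA with no target activates a neuronal energy sensor, possibly by occupying the silencing machinery.

In shallow wells, that problem arises with streams of concentrated solution. Opposed molar acid and base can create paired vortices without surfactant, perhaps by buoyancy. You have no such streams. A trace of nearly insoluble oleic acid stays at the surface, bringing no appreciable volume, heat or dissolved material to stir the layer.

So just film it. Start recording before contact, hold the pin still, and track the droplets as they rush outward. You can read that surge as Marangoni flow toward the cleaner, higher-tension surface.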